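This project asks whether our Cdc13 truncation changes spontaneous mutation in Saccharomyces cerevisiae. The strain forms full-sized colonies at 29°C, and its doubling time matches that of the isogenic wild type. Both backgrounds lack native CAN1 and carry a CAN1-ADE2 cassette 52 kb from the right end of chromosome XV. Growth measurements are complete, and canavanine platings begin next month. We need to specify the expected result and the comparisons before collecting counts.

**Prediction.** We expect roughly a fourfold increase. Doubling time would suggest no change, but it misses the few cells in which resection leaves over 70 kb of hypermutable single-stranded DNA. The prediction rests on one allele and arm, so we will add cassettes at 30, 70 and 100 kb, anticipating about sevenfold, twofold and no increase.

**Primary analysis.** Stocks and selection plates stay at 23°C, and test cultures grow at 29°C. We will use twelve cultures per strain, and thirty at the two innermost sites. For each culture, we will solve μ = f/ln(Nμ) for the rate μ, using mutant frequency f and final cell count N, then compare medians with 95% confidence intervals. Where no essential gene lies distal to the cassette, red resistant colonies on low adenine count separately as arm losses.

**Supporting checks.** We will score Ddc1 foci, test whether REV3 deletion removes the excess, and look for mutant-specific can1 ade2 double mutations after 45 J/m² ultraviolet light. We will also search the arm for inverted repeats that could cause rearrangements.

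**Interpretation.** Results will describe how far resection reaches in survivors, leaving typical tract length undetermined.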